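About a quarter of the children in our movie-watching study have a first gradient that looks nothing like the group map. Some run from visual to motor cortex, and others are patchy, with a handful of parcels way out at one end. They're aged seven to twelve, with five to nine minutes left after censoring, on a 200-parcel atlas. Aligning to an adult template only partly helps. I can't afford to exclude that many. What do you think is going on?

You probably have two things going on, and most of these children should be usable.

The visual-to-motor maps are likely real. That axis often dominates in childhood, with the sensory-to-association axis taking over around adolescence. When their eigenvalues are close, noise can also swap them. Correlate each child's first five unaligned gradients with the group's first three. If the expected map appears second or third, or is split between two, it's an ordering or rotation issue. Use Procrustes alignment with about ten components and a template from your own low-motion children across the age range, since an adult template, especially a resting one, is an imperfect match.

The patchy maps look more like a nearly disconnected graph, where the gradient just separates a few parcels from everything else. Plot where those parcels are. If the same ones recur, particularly in orbitofrontal cortex, the temporal poles or at the edge of coverage, suspect dropout or registration, and fix or remove them for everyone. If they vary, and those children have less data or more movement, suspect noisy correlations. Keeping the usual top 10% leaves only 20 connections per parcel, so try 20 to 30% for the whole sample, and check that censoring hasn't left spikes behind.

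The quickest test of scan length is to cut your best nine-minute children down to five and see whether patchiness appears. Check which scenes survive censoring too, as children may be contributing different parts of the film.

If some remain unstable, shrink everyone's matrix modestly towards the group mean, or project their connectivity onto fixed group gradients. Both sacrifice some individual variation but keep children in. Base any exclusions on motion and data quality, since excluding by resemblance to the group could selectively remove the youngest.

Before aligning, save which axis comes first and the eigenvalue gap, and plot them against age, accounting for motion. Some of this could be a developmental result.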